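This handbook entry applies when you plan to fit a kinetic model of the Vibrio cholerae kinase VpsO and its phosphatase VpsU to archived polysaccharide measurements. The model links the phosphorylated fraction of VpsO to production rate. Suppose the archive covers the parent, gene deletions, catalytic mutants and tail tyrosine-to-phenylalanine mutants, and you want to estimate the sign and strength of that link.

1. Do not code phenylalanine mutants as the parent with zero phosphorylation. In at least one strain background, certain tail substitutions lower output while the dead kinase raises it, so this coding can reverse the fitted sign.

2. Fit the parent, Walker A lysine-to-alanine VpsO, a VpsU deletion or catalytic cysteine-to-serine mutant, and the dead kinase with the VpsU deletion. These vary phosphorylation while preserving every tyrosine. Set the corresponding catalytic rates to zero.

3. Exclude the vpsO deletion, because losing the protein nearly eliminates production.

4. Supply measured VpsO abundance, which these mutations also change. Require evidence that the double mutant loses phosphotyrosine, and treat a blank parent lane as below detection.

5. Use direct polysaccharide measurements, since colony scores can miss increases and competition results can miss decreases.

6. Fit one overall phosphorylation effect, because these strains cannot separate individual sites. Expect inhibition.

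Fix the sign from these four genotypes, then add any substitution mutants with their own free output parameters.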